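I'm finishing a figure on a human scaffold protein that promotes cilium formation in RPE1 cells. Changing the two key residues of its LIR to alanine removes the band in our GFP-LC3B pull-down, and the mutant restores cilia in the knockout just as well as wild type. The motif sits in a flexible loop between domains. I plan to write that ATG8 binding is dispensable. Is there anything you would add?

Hold that sentence, because your mutant could be making cilia with help from ATG8 paralogs you haven't examined. Clone a second version missing the core and downstream flank, initially −1 to +8 around the aromatic residue. Those endpoints are provisional. Run both mutants beside wild type against LC3A, LC3B, LC3C and all three GABARAPs, normalizing to input and bait, then repeat the rescue. Only rescue by a mutant severely weakened for every partner supports your claim. If just the deletion fails, verify its stability and localization, and corroborate with individual paralog knockdowns.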